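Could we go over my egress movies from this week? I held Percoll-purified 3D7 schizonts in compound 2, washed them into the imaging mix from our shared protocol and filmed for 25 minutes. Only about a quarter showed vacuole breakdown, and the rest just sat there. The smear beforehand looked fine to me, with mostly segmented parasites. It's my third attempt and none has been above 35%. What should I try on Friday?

First check whether your shared mix contains E64. Besides blocking red cell rupture, it can delay vacuole breakdown enough that a 25 minute movie misses most events. This may not hold in every lab, so if it's there, also film a dish without it. Otherwise, my best bet is that too few schizonts had reached the compound 2 arrest point, since cells can look segmented on Giemsa before they are ready to egress. On Friday, I'd give them longer and run a tube control beside the movie.

Split the washed cells between plain, gassed medium and imaging mix, keep a tube of each at 37°C, and film some of the mix sample. Smear both tubes at 0 and 30 minutes. If your mix contains E64, score loose merozoites trapped in red cell ghosts as vacuole breakdown. The results should separate these causes:

1. If both tubes do badly, suspect maturity. Purify when the first new rings appear, then hold in 1 to 2 µM compound 2 for about four hours. Avoid overnight holds, as arrested cells deteriorate. For future preps, tighten synchrony with a one to two hour invasion window followed by sorbitol.

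2. Poor washout or chilling would also affect both tubes, so guard against these from the start. Wash twice in a large volume of warm medium, remove all the supernatant, and aim to be filming within five minutes.

3. If both tubes egress but the movie doesn't, suspect a cold sample or too much light. An oil objective draws heat from the cells, so warm it for an hour and probe the liquid in a dummy dish. Use dim DIC every 5 to 10 seconds with minimal fluorescence. Better egress in unfilmed fields points to light damage.

4. If the plain tube does clearly better, the mix is responsible. Make it fresh with 25 mM HEPES, keep total solvent below about 0.5%, and drop additives one at a time, starting with any E64. Check any phalloidin stock, as these are often in methanol.

Film for 45 minutes this time, because events still accumulating at the end suggest slow cells rather than stalled ones. If everything stays poor, try a fresh thaw and test for mycoplasma.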